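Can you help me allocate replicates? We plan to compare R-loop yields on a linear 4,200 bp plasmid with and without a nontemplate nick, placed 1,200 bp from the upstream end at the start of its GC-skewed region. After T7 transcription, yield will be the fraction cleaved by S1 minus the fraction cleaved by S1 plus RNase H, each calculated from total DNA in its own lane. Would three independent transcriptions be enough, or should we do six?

Uneven loading is the familiar source of scatter, but calculating fractions within each lane takes care of it. Before counting replicates, look at your blank. It treats a sample with the cause removed as though the cause had never been there. If a displaced component has settled into a new arrangement, that blank can carry a signal of its own, and no amount of replication corrects the subtraction.

In your unnicked DNA, the displaced strand is anchored on both sides and reanneals when the RNA is digested. In the nicked DNA, it often swings free and folds, apparently by hairpin pairing, and is slow to come back. You would be subtracting the larger number from the smaller in that arm alone. Yields would come out negative, suggesting that a nick suppresses R-loops when it actually favours them strongly.

Drop the subtraction, because on the nicked substrate RNase H strips the template of its protection and leaves a gap for S1 to cut. Compare hybrid levels by S9.6 antibody supershift instead, confirming that RNase H abolishes the shift.

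Spend your first transcription on a sixteen-lane pilot: nicked or unnicked, transcribed or not, and neither enzyme, each alone or both together. Keep S1 low enough to spare nearly all the nicked, untranscribed DNA. Then choose the replicate number from the scatter among a few supershifts. Report the double digest separately as evidence of gaps, scoring the discrete 1,200 bp fragment that ends at the nick and the downstream smear at about 2,800–2,900 bp.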